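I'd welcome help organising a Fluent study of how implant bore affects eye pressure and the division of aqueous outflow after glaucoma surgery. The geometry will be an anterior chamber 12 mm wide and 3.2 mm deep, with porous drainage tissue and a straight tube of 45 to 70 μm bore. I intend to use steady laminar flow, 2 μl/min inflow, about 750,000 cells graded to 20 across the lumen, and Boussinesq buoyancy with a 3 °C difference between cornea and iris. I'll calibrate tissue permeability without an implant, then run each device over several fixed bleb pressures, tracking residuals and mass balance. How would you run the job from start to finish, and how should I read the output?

Let's first get a number to check against. With viscosity near 0.7 mPa·s and an illustrative 6 mm tube, Poiseuille resistance is roughly 5.2 mmHg per μl/min at 45 μm and 0.9 at 70 μm. The Reynolds number is around one, so laminar flow is appropriate.

Could the mesh distort that? Twenty cells across a smooth parabolic profile should give errors of a few percent at most, provided the circumference is well represented. The bores differ nearly sixfold in resistance, so this will not change the comparison. One refinement of the 45 μm case should confirm it.

Could convergence look better than it is? Buoyant circulation can greatly exceed the throughflow, so we should judge mass imbalance against the inflow, about 3.3 × 10⁻⁸ kg/s, aiming below 0.1%. Buoyancy itself contributes well under 0.01 mmHg.

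We can run this as planned. Using double precision, we verify the tube alone, then calibrate permeability to the preoperative pressure with the tissue outlet at episcleral venous pressure. We freeze that permeability, add each tube, converge isothermally, and switch on energy and gravity. Then we sweep bleb pressure until chamber pressure and both outlet flows settle, recording each and checking them against two parallel resistances.

We should see nearly uniform chamber pressure, with almost all the implant's drop along its lumen. Wider bores will lower pressure and take more flow, while higher bleb pressure will raise it and return flow to the tissue. Each result is conditional on its bleb pressure. If chamber pressure falls below venous pressure, we should block tissue backflow, which would be a model artefact.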